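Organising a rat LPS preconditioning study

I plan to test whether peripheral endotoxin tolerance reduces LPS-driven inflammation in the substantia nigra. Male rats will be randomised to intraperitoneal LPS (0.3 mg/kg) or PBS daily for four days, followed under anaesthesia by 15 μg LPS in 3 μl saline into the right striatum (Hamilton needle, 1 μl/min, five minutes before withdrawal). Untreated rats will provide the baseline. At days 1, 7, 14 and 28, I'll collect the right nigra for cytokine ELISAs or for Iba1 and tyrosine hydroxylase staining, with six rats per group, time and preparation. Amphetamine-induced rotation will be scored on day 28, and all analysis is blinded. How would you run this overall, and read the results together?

I first ask what the comparison isolates. Both randomised groups receive the same surgery and striatal LPS, so their difference reflects preconditioning. Untreated rats cannot separate needle injury from LPS effects, but a fine needle in the striatum should disturb the distant nigra little compared with 15 μg LPS. A saline-injected group would refine the baseline without being essential to the main comparison.

I also wonder whether the intraperitoneal course acts on the brain itself. Repeated LPS can alter microglial responsiveness, so protection would not prove that tolerant blood cells were responsible. Residual cytokines could also affect day 1, although they are unlikely to explain differences lasting weeks. This limits the mechanistic claim while leaving the preconditioning test intact.

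Finally, I consider whether inflammation could suppress tyrosine hydroxylase without killing neurons. That could account for an appreciable part of an early loss, so I would give day 28 most weight and add a Nissl count before claiming survival.

I would run the study essentially as planned, fixing the interval between the last dose and surgery and confirming tolerance through a blunted blood TNF response to the fourth dose versus the first. I would give all day-28 groups the same amphetamine exposure and collection delay. I expect preconditioning to reduce nigral TNF and IL-1β and Iba1 activation, followed by better preserved tyrosine hydroxylase counts and fewer rightward rotations. Agreement across these would support functional neuroprotection. Lower inflammation alone would support only an anti-inflammatory effect, and unchanged rotation would be uninformative if controls had lesions too mild to cause turning.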